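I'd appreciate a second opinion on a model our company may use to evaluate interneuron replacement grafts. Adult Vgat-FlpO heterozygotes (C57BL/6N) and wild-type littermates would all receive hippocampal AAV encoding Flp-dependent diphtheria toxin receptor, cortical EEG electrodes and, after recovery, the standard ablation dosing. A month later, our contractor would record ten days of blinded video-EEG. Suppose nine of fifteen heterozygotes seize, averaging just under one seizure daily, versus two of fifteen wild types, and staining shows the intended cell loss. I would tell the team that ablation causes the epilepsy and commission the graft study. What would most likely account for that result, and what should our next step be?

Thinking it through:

What actually differs between the groups? Both get virus, electrodes and toxin. Only the heterozygotes should lose interneurons. But only they carry an altered Vgat locus, and they have carried it since conception. So I can't separate ablation from genotype.

Could the allele matter alone? Vgat loads GABA and glycine into vesicles. A recombinase inserted there can change the amount or function of the transporter, even when designed to preserve it. That could weaken inhibition throughout the brain. One intact copy reassures me only partly, and a daily seizure could easily go unnoticed in a colony.

What about surgery or toxin? Electrode injury, leaky receptor expression or strain background might explain the two wild types. Those are shared, so alone they explain the gap poorly. A susceptible genotype could amplify them, though. Blinding makes scoring bias unlikely.

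Doesn't the staining settle it? It shows that the cells died, but not when the seizures began. I would expect ablation to hit hardest in the first days or weeks, after which circuits may compensate. The recording misses both that period and the baseline. A modest rate a month later could be what these mice had all along.

My leading suspicion is therefore seizure susceptibility in the Vgat-FlpO line itself. I hold that tentatively, since ablation could contribute. I am confident that this design can't tell them apart, and a hippocampal graft could fail unfairly against an inherited, brainwide defect.

I would hold the graft study. First randomize virus-injected, implanted heterozygotes to toxin or vehicle, with video-EEG before dosing and again in the same late window. Commission the grafts only if ablation adds a lasting seizure burden above that of the vehicle heterozygotes.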